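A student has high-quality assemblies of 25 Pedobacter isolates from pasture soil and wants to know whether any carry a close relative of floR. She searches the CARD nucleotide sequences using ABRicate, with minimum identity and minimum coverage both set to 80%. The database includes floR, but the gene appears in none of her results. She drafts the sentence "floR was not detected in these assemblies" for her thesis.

**Question 1. When can a search based on CARD hide a nearly identical, full-length gene?**

This can happen when the search is made with RGI at its default settings. RGI applies a bitscore cutoff to each gene, and a few substitutions can send a real variant into the undisplayed Loose category. The remedy is to include Loose hits, evaluate identity and coverage, and confirm with another tool.

**Question 2. Could that mechanism explain this student's result?**

It could not, because she used ABRicate. That program takes CARD's sequences but does not apply its bitscore cutoffs. It filters BLAST matches by identity and coverage, so a complete floR with 98% nucleotide identity would pass her settings easily. There is no Loose category to recover.

**Question 3. What should she do with her sentence?**

She should keep it and add the ABRicate version, the database date, and both 80% thresholds. It answers her question about close relatives of floR. Whether the isolates are susceptible to florfenicol is a separate matter for laboratory testing.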